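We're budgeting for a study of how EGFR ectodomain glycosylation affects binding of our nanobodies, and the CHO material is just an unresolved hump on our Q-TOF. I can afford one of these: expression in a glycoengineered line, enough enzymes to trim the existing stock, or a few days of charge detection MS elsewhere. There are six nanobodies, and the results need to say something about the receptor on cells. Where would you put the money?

I'd put the money into the glycoengineered line, choosing a GnTI-deficient one such as CHO Lec1 or HEK293S GnTI-negative. These replace complex glycans with mostly Man5, giving you much simpler material that Endo H can trim to one GlcNAc per site while the protein stays folded. You can also express full-length EGFR in the same line, which provides your link to cells. Lec1 is the closer match to your stock, and CHO has essentially no endogenous EGFR.

Aim for 1 to 2 mg of ectodomain and treat half with Endo H, which is a small expense. Compare both preparations with your existing CHO material by SPR or BLI for all six nanobodies, spanning roughly a tenth to ten times each Kd. Check each preparation by size exclusion and EGF or cetuximab binding, so misfolding isn't mistaken for a glycan effect. Use the Q-TOF for stoichiometry, expecting the trimmed sample to resolve best, since variable site occupancy will leave some heterogeneity.

Then titrate the nanobodies by flow cytometry on parental and mutant cells expressing full-length receptor. Stain on ice to limit internalisation, and normalise to surface EGFR with a noncompeting antibody or extracellular tag. A shift seen both on cells and with purified protein is your strongest evidence. Include a human line such as A431 if possible, because CHO glycans differ from human ones, notably in lacking alpha-2,6 sialic acid.

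Enzymes would be the better buy if you lack cell culture capacity or need results within weeks. Sialidase works on both your stock and live cells, but it may leave the hump unresolved, while Endo H won't cut complex glycans and PNGase F is often incomplete on folded protein. Charge detection would give the mass distribution and stoichiometry of the untouched material, but little about which glycans matter.

Before committing, get a quote that includes the matched parental line, since the cell comparison depends on it.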